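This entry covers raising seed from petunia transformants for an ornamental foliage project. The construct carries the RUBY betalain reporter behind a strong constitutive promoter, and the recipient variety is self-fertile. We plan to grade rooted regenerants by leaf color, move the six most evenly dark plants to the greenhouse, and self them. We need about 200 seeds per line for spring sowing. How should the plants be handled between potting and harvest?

1. Count seed at first flowering before committing to the darkest plants. On a few dark plants and green neighbors, self about ten flowers each and give ten others wild-type pollen. Tag them and compare filled seed per capsule. In lettuce, uniformly deep red RUBY primary transformants can look vigorous and make yellow pollen, yet self very poorly. Petunia may behave differently, so it needs its own counts.

2. Prepare for this by sowing wild type early enough to bloom alongside the transformants.

3. Retain paler and patchy regenerants, and record survival. If heavy pigment production is what harms fertility, grading for color could select your worst parents. Patchy lettuce can still give fully red offspring.

4. Keep putting wild-type pollen on the dark plants while capsules develop. The direction matters, since red lettuce fails as a pollen donor but sets seed as a mother. Allow for a small harvest even from crosses.

5. Divide 200 by the mean seed per selfed capsule. Leave a line to selfing only when it can comfortably carry that many capsules.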